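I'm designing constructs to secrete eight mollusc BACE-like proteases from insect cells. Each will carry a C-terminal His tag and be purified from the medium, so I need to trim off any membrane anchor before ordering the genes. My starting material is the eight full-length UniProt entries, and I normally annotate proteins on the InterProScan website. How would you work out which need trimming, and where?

You will leave a gene untrimmed whenever the annotation shows nothing, and every query is an exact copy of a public record. Those are the queries that a server can answer from its files without doing the work again. If one kind of result was never filed, its absence can pass for a negative finding.

For you, a missing helix prediction would mean ordering a construct with its anchor intact. The protease would stay with the cells, and you might blame the empty medium on poor expression.

There is a specific reason for caution. Around 2013, the InterProScan website could return normal domains but no transmembrane segments for unchanged UniProt sequences, yet report those segments once a single residue was altered. The likely explanation is that precomputed results left out TMHMM, reportedly under a licensing restriction. The current service may differ, but don't take its silence as evidence that a protein is soluble.

Run all eight unaltered sequences directly through TMHMM and SignalP, and take only the domain boundaries from InterProScan. Where a helix follows the peptidase domain, end the construct in the linker before that helix, keeping the whole domain, and put the tag there. An N-terminal hydrophobic stretch may be the signal peptide, which you need to keep or replace for secretion. Order a gene untrimmed only if the direct prediction finds no anchor.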